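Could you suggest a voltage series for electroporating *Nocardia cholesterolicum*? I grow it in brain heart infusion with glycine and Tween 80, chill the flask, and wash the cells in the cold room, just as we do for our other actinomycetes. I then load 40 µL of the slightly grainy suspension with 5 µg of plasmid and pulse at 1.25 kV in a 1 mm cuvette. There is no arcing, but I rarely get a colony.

Hold the voltage steady and change the washes first. Graininess suggests clumping, which cold can provoke in this organism, and a stronger pulse is unlikely to help cells that DNA cannot reach.

Skip chilling the flask. Wash three times with room-temperature water and once with room-temperature 10% glycerol, looking for a smooth suspension each time. Move to ice only after the final resuspension, then electroporate immediately.

Support for this is limited to a single strain, so wash half your culture cold for comparison. Equalize density and chilling before pulsing, and keep whichever treatment disperses and transforms better.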